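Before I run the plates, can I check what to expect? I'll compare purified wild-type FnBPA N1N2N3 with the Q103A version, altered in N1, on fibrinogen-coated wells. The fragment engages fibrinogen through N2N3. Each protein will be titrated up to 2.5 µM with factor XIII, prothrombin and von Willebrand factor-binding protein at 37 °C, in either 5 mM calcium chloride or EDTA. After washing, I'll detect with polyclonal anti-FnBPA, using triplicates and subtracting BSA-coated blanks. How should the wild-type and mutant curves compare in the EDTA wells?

EDTA removes the calcium that factor XIII needs for transglutaminase activity, so those wells should report non-covalent binding, even though prothrombin activated by von Willebrand factor-binding protein can remain active.

If your comparison ended up misleading you, the step hidden from the BSA blanks would be the mutation weakening ordinary fibrinogen binding, which you could mistake for lost cross-linking. That would require one substitution in the largely disordered N1 region to disturb the separately folded N2N3 binding site enough to shift a titration. This is unlikely, and your EDTA wells test it directly. Unequal detection is another possibility, but a single substitution should barely affect a polyclonal antibody recognizing the whole fragment.

Expect the wild-type and Q103A curves to be essentially superimposable in EDTA, both rising with concentration above the blanks, with similar apparent affinity and similar signal at 2.5 µM, whether or not they fully plateau. Any wild-type advantage from cross-linking through Q103 should appear only with calcium. Overlap in EDTA would then let you attribute that advantage to covalent attachment.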